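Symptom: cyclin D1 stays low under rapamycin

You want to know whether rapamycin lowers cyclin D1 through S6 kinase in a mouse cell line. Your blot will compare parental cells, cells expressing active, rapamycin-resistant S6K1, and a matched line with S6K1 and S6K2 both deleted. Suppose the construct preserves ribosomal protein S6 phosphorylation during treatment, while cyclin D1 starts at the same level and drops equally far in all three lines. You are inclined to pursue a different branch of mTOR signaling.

The telling lanes are those from the double deletion. S6K1 and S6K2 make up the whole S6 kinase family, and cells with neither still maintain cyclin D1 and still lose it in full under rapamycin. The drug cannot be producing that fall by inhibiting kinases that are absent.

A partial rescue misleads when a treatment suppresses several related kinases and the unrestored protein relies on one that the construct does not supply. Cultured pancreatic cancer stem-like cells behave this way: survivin relies mainly on JNK2, and active JNK1 does not protect it from dexamethasone. The equivalent here would be cyclin D1 relying on S6K2. Your deletion line excludes that, both for its resting level and for its response to the drug.

The ordinary interpretation therefore holds. Preserved S6 phosphorylation shows that the construct works, and the low cyclin D1 band is no technical fault. Report that the fall does not require S6 kinase in this line, and move on to another mTOR branch, starting with 4E-BP and eIF4E.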